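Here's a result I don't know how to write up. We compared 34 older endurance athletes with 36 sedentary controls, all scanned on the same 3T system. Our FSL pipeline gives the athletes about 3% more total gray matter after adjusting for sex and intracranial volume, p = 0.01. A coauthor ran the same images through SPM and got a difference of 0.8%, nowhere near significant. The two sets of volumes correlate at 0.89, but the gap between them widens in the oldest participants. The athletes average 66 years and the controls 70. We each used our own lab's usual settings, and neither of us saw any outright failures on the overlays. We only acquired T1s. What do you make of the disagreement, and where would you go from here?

I suspect the age imbalance is interacting with how each pipeline handles older brains, so I wouldn't claim an athlete advantage yet. Your controls are four years older, and age isn't among the covariates you list. At roughly 0.5% gray matter loss per year, that could account for about 2 of your 3 percentage points. A correlation of 0.89 leaves plenty of room for such bias.

First, refit both models with age, sex and the same intracranial volume estimate, then repeat within the overlapping age range. Next, regress each person's FSL minus SPM difference on age and group. This tests the disagreement directly, which comparing p values doesn't. If age absorbs the group term, the imbalance probably explains it. If group remains, look for differences in motion or brain extraction.

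The widening gap could come from priors, lesions or masks. SPM uses tissue priors throughout, and these can fit atrophied brains poorly. FAST uses none by default, but check your lab's script for -a, -A or -P. If present, compare a run without them, since MNI priors can bias FAST even as a starting point. Both programs can count dark white matter lesions or dura as gray matter. Inspect the ten most discrepant scans, blind to group. Periventricular patches call for lesion filling, an outer rim for better masks, and errors around enlarged ventricles or sulci for age-appropriate priors drawn equally from both groups. For FAST, build those from prior-free segmentations and keep them active with -P.

If that doesn't settle it, run SAMSEG with lesion segmentation, which works on T1 alone, though less sensitively than with FLAIR. A third method only adds another opinion, so establishing accuracy would take blinded manual labels on selected slices from about a dozen scans spanning age and group. Choose your criterion before seeing the group results.

In the paper, report both age-adjusted estimates with confidence intervals, versions and settings, plus the plot of their difference against age. Keep your planned analysis identified as such. If the effects still differ, say that the association depends on segmentation method. If both vanish, report how large a benefit the intervals still allow.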